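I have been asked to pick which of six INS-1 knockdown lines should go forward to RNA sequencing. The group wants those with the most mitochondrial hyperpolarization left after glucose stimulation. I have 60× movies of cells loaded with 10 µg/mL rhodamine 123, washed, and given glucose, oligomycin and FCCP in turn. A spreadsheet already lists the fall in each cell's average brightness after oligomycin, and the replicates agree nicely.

I can't rank those falls yet. They assume quenching keeps mitochondrial brightness constant, but oligomycin can dim mitochondria, reproducibly, without hyperpolarizing them. I need cytosolic dye, which the nucleus tracks.

I'll spatially high-pass filter each movie, take its maximum projection over time, and outline nuclear areas that mitochondria never visit. Then I'll measure those areas in unfiltered, background-subtracted frames, divide by baseline, and check that FCCP raises them. Wherever filtered mitochondrial brightness drops while nuclei hold steady, I won't count a response. Nuclear falls are only semiquantitative, so my shortlist needs calibrated, nonquenching TMRM before sequencing.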